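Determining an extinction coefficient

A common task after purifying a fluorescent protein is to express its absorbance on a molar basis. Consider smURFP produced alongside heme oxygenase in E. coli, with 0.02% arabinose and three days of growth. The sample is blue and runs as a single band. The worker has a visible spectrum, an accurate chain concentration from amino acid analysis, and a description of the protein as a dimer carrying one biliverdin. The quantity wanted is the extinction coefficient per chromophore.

The chromophore count must be measured, because it varies with expression level. At this induction, expect only about a fifth of chains to be loaded, so assuming one per dimer makes the coefficient two to three times too small. Tenfold less arabinose can fill most chains, reversing the error. These expectations rest on little evidence, so check every batch by denaturing intact-protein LC-MS. From the empty (apo) peak and the loaded (holo) peak, 583 Da heavier, calculate f = holo/(apo + holo), assuming similar ionization. Then ε = absorbance/(f × chain concentration × path length).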